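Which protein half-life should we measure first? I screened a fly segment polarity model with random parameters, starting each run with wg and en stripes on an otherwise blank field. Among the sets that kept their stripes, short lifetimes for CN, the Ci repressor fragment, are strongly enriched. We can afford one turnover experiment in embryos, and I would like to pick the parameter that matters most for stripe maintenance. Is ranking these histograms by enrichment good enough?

Ranking the survivors is the usual approach, but a blank start also selects for winning an artificial race. Embryos express ci and ptc before en. Your cells have to make CN from nothing before WG switches en on in the wrong place. In a scaled model, a short lifetime means a fast approach to steady state, so that race could explain your enrichment.

Redo the screen before choosing, and include the failures, since they may contain several times as many workable sets as you kept. For each set, remove EN and HH from a single cell and solve for steady ci, CI, CN, ptc and PTC. This loop can oscillate, so use root finding from a few different guesses. Start all non-en cells at those levels, wg cells included, and leave the five at zero in the en stripe. Seed the stripes as before.

Then compare success fractions and histograms between the two starts. Steady state is only an approximation of the early embryo, but if the CN enrichment disappears, it is a poor basis for your one experiment.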